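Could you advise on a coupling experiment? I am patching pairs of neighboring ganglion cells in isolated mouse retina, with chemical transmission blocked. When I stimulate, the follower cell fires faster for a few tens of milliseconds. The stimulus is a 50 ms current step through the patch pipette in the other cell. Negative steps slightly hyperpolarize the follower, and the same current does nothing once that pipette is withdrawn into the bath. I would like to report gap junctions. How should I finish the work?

Go ahead with the standard measurements of electrical coupling, because your interpretation fits. Brief excitation becomes ambiguous when the whole optic nerve is shocked, since massed stimulation may change intrinsic excitability and produce firing that survives a gap-junction blocker. Your current enters a single cell through its pipette, so that problem does not arise. Transfer of hyperpolarization with chemical synapses blocked is also classic evidence of an electrical connection.

1. Inject a series of negative steps, long enough for both voltages to settle, and average repeated sweeps. Balance the bridge so that the injected cell's voltage is accurate.
2. Calculate the coupling coefficient as the follower's steady voltage change divided by that of the injected cell.
3. Swap the roles of the cells and measure transfer in the other direction.
4. Apply 100 µM meclofenamic acid and repeat, monitoring access and input resistance so that a failing recording is not mistaken for blockade.

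If transfer runs both ways and falls with the drug, report the pair as coupled by gap junctions.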